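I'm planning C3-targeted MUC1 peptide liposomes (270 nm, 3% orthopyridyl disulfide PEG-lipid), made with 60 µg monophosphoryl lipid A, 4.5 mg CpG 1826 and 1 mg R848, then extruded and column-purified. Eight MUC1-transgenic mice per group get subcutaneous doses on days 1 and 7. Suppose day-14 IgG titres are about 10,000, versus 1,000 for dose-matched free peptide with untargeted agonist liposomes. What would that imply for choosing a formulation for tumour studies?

It would favour taking the C3-targeted peptide and agonist liposomes into tumour studies, provided the tenfold difference is reasonably consistent across mice. That is a substantial gain in animals that treat MUC1 as self.

Might the agonists spoil the targeting? They would have to mask or consume the pyridyl disulfide groups that capture activated C3. Those groups sit at the ends of PEG chains, while monophosphoryl lipid A sits in the bilayer and CpG and R848 are carried mainly within the particle. None has a free thiol to react with the linker, so interference is unlikely. Your titres would also come from the fully loaded formulation, so any effect on uptake is already included in the result you are choosing on.

The advantage belongs to the formulation as a whole, since targeting and particulate delivery of the peptide both differ from the comparator. You don't need to separate them to pick a candidate. Advance it with the same composition and dosing, and let the tumour study establish whether the stronger response gives protection.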